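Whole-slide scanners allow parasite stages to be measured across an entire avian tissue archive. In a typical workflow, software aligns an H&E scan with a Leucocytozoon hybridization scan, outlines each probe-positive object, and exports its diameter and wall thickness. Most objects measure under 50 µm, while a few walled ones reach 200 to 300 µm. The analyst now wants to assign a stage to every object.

Sorting by diameter would score a vessel packed with ordinary meronts as one megalomeront, inflating that class, losing the meronts and concealing an obstruction. The software measures the outer boundary, and the probe identifies only the parasite, so neither establishes the stage.

Send every large object for review of its wall. Stain an adjacent 2 µm section for alpha-smooth muscle actin, scan it, and align it with the other images, using normal vessels as positive controls. Look for labeled smooth muscle or pericytes at the boundary. At high magnification, seek a flat to cuboidal lining, erythrocytes inside an unbroken wall, and branches joining capillaries. Require several features together, since capsular myofibroblasts can express actin and ruptured megalomeronts can admit blood.

Classify an object as an intravascular meront cluster when staining and anatomy agree. Classify it as a megalomeront when any level shows one enlarged host cell with a central body, its greatly enlarged nucleus. Leave the remainder undetermined. The accuracy of these criteria is unknown, so check each assignment on neighboring levels.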